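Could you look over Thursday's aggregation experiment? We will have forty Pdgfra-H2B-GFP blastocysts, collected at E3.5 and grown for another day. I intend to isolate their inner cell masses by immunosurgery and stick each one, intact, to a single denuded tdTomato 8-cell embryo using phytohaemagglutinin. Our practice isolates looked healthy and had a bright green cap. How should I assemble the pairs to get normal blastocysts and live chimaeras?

That green cap is primitive endoderm, and it must touch the host. Keep the partners apart in the phytohaemagglutinin drop, turn the cap towards the blastomeres under fluorescence, and press gently until they adhere, leaving the epiblast facing away. Recheck each pair in its culture well.

Pairing them however they land will leave some endoderm facing outward, where it stays on the surface in place of trophectoderm. Those embryos can cavitate and implant but fail to reach term, so count green cells on the outer surface as a failure.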